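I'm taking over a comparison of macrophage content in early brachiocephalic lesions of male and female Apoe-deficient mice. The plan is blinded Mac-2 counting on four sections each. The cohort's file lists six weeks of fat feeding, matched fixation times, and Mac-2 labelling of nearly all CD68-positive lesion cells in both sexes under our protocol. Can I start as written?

A lone marker will supply the total, which fails if part of the population escapes it. A DNA dye does this with phage T4, reading low probably because modified bases interfere. Mac-2 does it in plaques, missing more macrophages as lesions advance and fewer after statins, so real differences can disappear.

For that to mislead me, a substantial share of my cells would have to be unlabelled. Young lesions alone wouldn't rule it out, but the overlap with CD68 does. It's nearly complete in both groups, in this cohort, with this protocol.

The plan is ready. I'll code the slides and count Mac-2-positive cells on four sections per mouse.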